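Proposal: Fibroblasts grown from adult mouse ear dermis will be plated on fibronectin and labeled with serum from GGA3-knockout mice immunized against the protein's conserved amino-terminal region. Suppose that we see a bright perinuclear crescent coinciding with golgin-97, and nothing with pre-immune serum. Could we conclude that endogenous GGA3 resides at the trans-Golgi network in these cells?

Review: Consider whether a sister protein would give the same observations. Position cannot separate relatives that work together, and a pre-immune control cannot reveal unwanted antibodies that arise during immunization. Which relative you see then depends heavily on which is there in quantity.

In mouse dermal fibroblasts that is GGA1, with GGA3 scarcely detectable. Your crescent may well be GGA1, although the evidence for cross-reaction comes from blots and not fixed cells.

You could report only that the antiserum labels the compartment. A knockout animal can make antibodies against paralogs it expresses, so the serum's origin adds no assurance. To say more, blot the ear cultures against brain for each GGA, and stain GGA3-null and GGA1-null cultures alongside wild type. A crescent that persists without GGA3 and disappears without GGA1 is GGA1. In that case, try adsorbing the serum against purified GGA1, and revalidate it in cells that contain GGA3.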